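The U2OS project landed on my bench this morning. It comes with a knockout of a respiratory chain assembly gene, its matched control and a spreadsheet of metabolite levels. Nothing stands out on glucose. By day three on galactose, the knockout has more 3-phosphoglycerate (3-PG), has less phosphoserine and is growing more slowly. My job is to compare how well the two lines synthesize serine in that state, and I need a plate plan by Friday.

Label reaches 3-PG from glucose in minutes, and a block that developed over days need not disappear that fast. I can therefore grow on one sugar and trace with another. Sticking to the medium's own nutrients would serve me poorly, since glutamine hardly labels 3-PG and galactose is slow to enter glycolysis.

I will seed the knockout more densely so that numbers match at 72 hours. Then I will add a small volume of concentrated [U-¹³C₆]glucose to the spent medium, because a fresh feed would disturb the state I want to measure. A pilot will identify the smallest dose giving good precursor labeling. Each line needs three wells quenched at 10 minutes, three at 30 and three left unpulsed for pool sizes.

My readout is M+3 over the sum of M+0 through M+3, corrected for natural abundance. Only once 3-PG looks well and similarly labeled will I read lower phosphoserine and serine labeling as a block. I will favor 10 minutes if phosphoserine plateaus, and 30 if medium serine dilutes the signal. None of this identifies the cells' usual carbon source.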